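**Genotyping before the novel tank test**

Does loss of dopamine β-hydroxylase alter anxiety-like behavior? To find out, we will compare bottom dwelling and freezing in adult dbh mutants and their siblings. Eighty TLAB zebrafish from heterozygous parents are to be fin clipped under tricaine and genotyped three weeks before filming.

An incross yields about one-quarter homozygotes, all anesthetized before anyone can identify them. Anecdotally, these adults often die after the normal 0.16 mg/ml tricaine but survive half that.

1. Try 0.08 mg/ml throughout, because any fish could be a mutant.
2. Check for unresponsiveness before each clip, since this dose is unproven in siblings.
3. Note depth, exposure time, recovery and deaths, then add genotypes to reveal uneven losses.
4. Stop and call the veterinarian if anesthesia is shallow or deaths cluster in homozygotes. If neither happens, stay with 0.08 mg/ml.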